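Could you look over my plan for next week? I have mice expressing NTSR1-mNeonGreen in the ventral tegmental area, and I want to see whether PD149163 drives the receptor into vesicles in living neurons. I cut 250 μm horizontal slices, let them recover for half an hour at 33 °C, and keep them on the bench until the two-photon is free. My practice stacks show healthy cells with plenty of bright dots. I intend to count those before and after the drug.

Make one change: add the reversible antagonist SR48692, at 1 μM, to your recovery and holding solution. Some of those dots may be receptors already internalized by peptide released during cutting. That would raise your starting count and leave fewer surface receptors to respond.

Keep each slice in antagonist until its turn, transfer it to drug-free ACSF at 31–34 °C, and take the baseline. Apply 10 μM PD149163, which gives a clear response despite carryover, and image every 15 minutes for an hour. The benefit has only been judged qualitatively, so try some ordinarily recovered slices alongside.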